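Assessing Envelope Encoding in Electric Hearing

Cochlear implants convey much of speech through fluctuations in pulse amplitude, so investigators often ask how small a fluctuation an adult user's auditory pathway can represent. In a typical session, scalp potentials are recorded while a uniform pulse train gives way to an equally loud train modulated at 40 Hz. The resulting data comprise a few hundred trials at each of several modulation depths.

The customary analysis fits a growth curve to the cortical change response, but that response seldom persists below full depth, even where modulation remains encoded. With only one informative point, the fit returns an exaggerated threshold or none.

Analyze the auditory steady-state response within the modulated portions instead. It reflects phase-locking to the envelope and is usually still detectable at half depth.

First establish its origin, since the implant produces artifact at the same frequency. Sample rapidly enough to separate successive pulse artifacts, select the contralateral mastoid against Cz, and interpolate across the pulses before filtering. Measure each person's phase lag at 34, 37, 40 and 43 Hz using full depth. Latency in seconds equals the unwrapped slope, in degrees per hertz, divided by 360. Neural responses lag by 30–50 ms, whereas artifact is almost instantaneous.

For uncontaminated recordings, use Hotelling's T² to test whether the mean complex 40-Hz coefficient differs from zero at each depth. The shallowest significant depth places an upper bound on encoding threshold. Its relation to perception still requires behavioral checking.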